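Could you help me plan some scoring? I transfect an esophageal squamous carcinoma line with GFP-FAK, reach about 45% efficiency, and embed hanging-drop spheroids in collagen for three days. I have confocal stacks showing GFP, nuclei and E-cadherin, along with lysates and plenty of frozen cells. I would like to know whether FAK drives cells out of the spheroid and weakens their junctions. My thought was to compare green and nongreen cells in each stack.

You will need another set of cultures first. Your nongreen cells have spent three days exposed to FAK-expressing cells and could be the main responders. If they leave more readily than green cells, your comparison will say that FAK holds cells in place even when it increases escape.

1. Transfect GFP-FAK and GFP alone in parallel, and grow the spheroids in separate wells. Match their size and efficiency. This step matters most.
2. Record every cell as green or nongreen, and as interior, edge or detached.
3. Compute D = number detached/number counted for all cells and for each color class.
4. Take three differences, since ratios fail if controls shed nothing. D(all, FAK) − D(all, GFP) gives the overall effect. D(nongreen, FAK) − D(nongreen, GFP) estimates the effect on neighbors. D(green, FAK) − D(green, GFP) gives the effect in expressing cells, including whatever their neighbors do to them.
5. Make the same comparisons for junctional E-cadherin, keeping microscope settings identical. Match positions, because expressing cells may keep it internally and lose it at the rim. Do not normalize to nearby nongreen cells.
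6. Add vimentin and N-cadherin stains, as a partial mesenchymal transition can leave E-cadherin in place.
7. Measure circularity, 4π × area/perimeter², which drops as strands grow out. Spheroid area and blots of your lysates may barely register a response.
8. Work out the differences for each independent transfection, using their spread in a pilot to decide how many repeats you need.
9. Mix dye-labeled, never-transfected cells with FAK or GFP transfectants, and compare the labeled cells between mixtures. This separates an influence on neighbors from lost or faint expression.

Present the overall change first, followed by the cells responsible. The evidence that FAK acts on neighbors is largely qualitative and the mechanism is unknown, so until step 9 is done, write only that a change in nongreen cells is consistent with such an effect.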